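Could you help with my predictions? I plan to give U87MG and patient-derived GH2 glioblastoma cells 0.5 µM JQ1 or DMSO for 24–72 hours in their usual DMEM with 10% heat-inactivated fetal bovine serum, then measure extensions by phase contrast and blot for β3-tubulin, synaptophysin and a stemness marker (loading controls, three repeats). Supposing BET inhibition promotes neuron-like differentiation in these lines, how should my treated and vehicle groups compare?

Following the drug first, I see JQ1 entering medium where some could bind serum proteins and never reach the cells. Binding would have to remove most of the dose to erase the response, and 0.5 µM is an ordinarily active concentration in 10% serum. Could serum itself drive differentiation? It can influence cell state, but both groups receive it and the cells already grow in it. It may affect the size of the response, but it cannot by itself create a difference from DMSO.

Next I follow the cells. Once BET proteins are displaced from chromatin, cells may differentiate, arrest or die, and detached cells leave with the wash. Selective loss could enrich cells that already had extensions, while shrinking cell bodies could leave strands resembling neurites. Explaining a clear rise in both length and neuronal proteins that way would take substantial death or retraction, which would be visible under phase contrast. At this dose I mainly expect slower proliferation. Vehicle cultures will become more crowded, so I would seed sparsely enough to trace extensions at 72 hours.

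Finally, I follow the proteins into the lysate. Fine processes could stay on the plate if cells are trypsinised, and membrane-bound synaptophysin could be discarded in the pellet after weak extraction. Direct lysis in a strong detergent buffer recovers both. Equal protein loading then accounts for lower cell numbers, with total protein a better reference than tubulin when the cytoskeleton is changing.

If the hypothesis holds, I predict that JQ1-treated cells of both lines will have longer extensions, more process-bearing cells, higher β3-tubulin and synaptophysin, and less stemness marker than time-matched vehicle cells. Differences should be clearest at 48–72 hours and may vary in size between lines. That pattern would support neuron-like differentiation, without demonstrating functional neurons.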